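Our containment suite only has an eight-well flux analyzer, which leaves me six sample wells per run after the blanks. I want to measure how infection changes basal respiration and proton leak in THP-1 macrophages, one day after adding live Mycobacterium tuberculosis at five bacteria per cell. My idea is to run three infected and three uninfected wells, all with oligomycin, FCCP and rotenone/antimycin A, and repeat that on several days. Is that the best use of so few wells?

I'd change it, because you need wells without FCCP even on a small instrument. After FCCP, these infected cells consume more oxygen under rotenone/antimycin A than they did at baseline. Subtract that and both of your endpoints go negative. My hunch is an NADPH oxidase burst, though I wouldn't bet much against another oxidase or the bacteria themselves.

Neither endpoint requires the FCCP peak, so keep your three-and-three layout and drop that injection. Record baseline, inject oligomycin to 1.5 µM, and finish with rotenone and antimycin A at 0.5 µM each. The last rate is now your background. Take it away from baseline to get basal respiration, and from the oligomycin rate to get proton leak. That brings both back above zero.

Keep the infected and uninfected backgrounds separate, since this much infection raises non-mitochondrial consumption by itself. Should you later want maximal respiration, you will need matched FCCP wells too. For the present question, run all six wells without FCCP.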